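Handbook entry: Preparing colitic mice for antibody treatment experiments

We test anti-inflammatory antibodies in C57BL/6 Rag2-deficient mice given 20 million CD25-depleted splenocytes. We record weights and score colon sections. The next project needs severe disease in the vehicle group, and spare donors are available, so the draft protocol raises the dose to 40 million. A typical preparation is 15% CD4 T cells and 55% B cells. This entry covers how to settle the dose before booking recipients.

At 15% CD4, the proposed inoculum carries 6 million conventional T cells, alongside 22 million B cells and the Foxp3+ cells that lack CD25. That combination can prevent colitis altogether. Regulatory T cells (Tregs) are rebuilt after transfer, partly by conversion of conventional cells, so identical starting proportions can give opposite outcomes.

1. Stain the depleted preparation for CD4, CD25, Foxp3 and CD19. Multiply each fraction by the viable cells per mouse, because absolute numbers decide the result.
2. Check for all three protective components: about 6 million conventional CD4 cells, B cells (10 million suffice), and CD25−Foxp3+ cells (about 1% of CD4 cells suffices). Protection needs them together.
3. Stay near 3 million CD4+CD25− cells, which here means 20 million splenocytes. This matters most, because a healthy vehicle group leaves the antibody nothing to treat.
4. If more T cells are essential, deplete B cells or purify CD4 cells, since converted Tregs need B cells to accumulate. Sorting out Foxp3+ cells with a reporter also removes protection, but can cause deaths before four weeks.
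5. Pilot any change beside the established dose. The evidence is thin, intermediate doses are unmapped, and microbiota or depletion efficiency may move the threshold.
6. Measure Foxp3+ cells among blood CD4 cells on days 14 and 28, since groups can separate early. At day 28, roughly 3–4% suggests disease and 8–9% suggests protection, although these are not validated cutoffs.
7. Collect pilot colons around day 28, because protected mice may never reach a humane endpoint. Let histology decide, as weight gain and a high total Treg frequency can accompany severe colitis. Congenic markers let you track converted Tregs if the readouts disagree.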